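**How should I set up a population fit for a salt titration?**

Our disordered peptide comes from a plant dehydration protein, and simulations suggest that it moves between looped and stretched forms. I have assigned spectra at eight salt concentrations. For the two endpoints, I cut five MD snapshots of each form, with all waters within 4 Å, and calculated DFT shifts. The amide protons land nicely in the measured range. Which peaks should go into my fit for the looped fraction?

**Best answer**

Your endpoints each contain only five arrangements of water. Real peaks average over vast numbers of them, whereas your values carry the accidents of individual frames. That scatter can wipe out most of the contrast between looped and stretched, and a fit would inherit it. Realistic amide values offer no protection.

Rebuild the endpoints with continuum solvent alone:

1. Take a representative frame of each form plus its four nearest neighbours, within roughly 2 Å RMSD.
2. Optimize the peptide with PM7 while its first water shell stays frozen, and then strip that shell.
3. Start with UCBShift-X, SPARTA+ and PPM, which are cheap and often discriminate as well as DFT or better for the nuclei they cover.
4. Obtain GIAO shieldings in COSMO at ε = 78.4, for example with ωB97X-D3/cc-pVDZ. For a large peptide, use capped fragments holding all residues within 4 Å of each target residue.
5. Apply δ = σ(reference) − σ + δ(reference).
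6. From each form's mean and standard deviation s, compute S = |mean_A − mean_B| / √[(s_A² + s_B²)/2]. Score everything, because atom type will not identify the useful peaks.
7. Select the minority above 3.29, preferably by several methods. Set aside amides that switch between water and internal hydrogen bonds.

Your amide protons will now be too low, so fit changes across the titration, where constant offsets cancel. The change in looped fraction is Δf = Δδ(observed) / (mean_looped − mean_stretched). This assumes that two forms dominate and that direct salt effects are small or corrected. Treat it as provisional, since well-separated endpoints can still be inaccurate.

Experience with dropping the waters varies between labs. You already have the hydrated results, so calculate S both ways and check that the scatter really falls.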